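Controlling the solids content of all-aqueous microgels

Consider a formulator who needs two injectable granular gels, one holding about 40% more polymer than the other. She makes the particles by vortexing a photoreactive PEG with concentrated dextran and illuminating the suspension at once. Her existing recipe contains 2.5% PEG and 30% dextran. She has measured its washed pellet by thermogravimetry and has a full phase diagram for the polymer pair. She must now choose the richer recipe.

The natural choice is a tie-line with a PEG-rich end 40% higher. That choice assumes equilibrium droplets, however. Vigorous agitation appears to partly merge the phase compositions, and prompt gelation preserves the result. Pellet content consequently varies almost linearly with overall PEG, P, and may barely respond to a new endpoint.

She should add batches at 3.8 and 5.2% PEG, both well inside the two-phase region with the dextran-rich phase predominating. For washed, swollen pellets packed alike, the polymer fraction w is the mass lost at about 350–425 °C divided by the wet mass. Fitting w = a + bP gives the required recipe as P = (target − a)/b. The intercept matters because doubling PEG less than doubles w.

Timing must stay fixed, since standing for around half an hour can enrich the pellet appreciably. Stiffness needs separate measurement, as it also tends to fall when the dextran-rich to PEG-rich volume ratio rises.

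This relationship rests on few formulations. She can test it by confirming that equal P on different tie-lines yields similar pellets.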